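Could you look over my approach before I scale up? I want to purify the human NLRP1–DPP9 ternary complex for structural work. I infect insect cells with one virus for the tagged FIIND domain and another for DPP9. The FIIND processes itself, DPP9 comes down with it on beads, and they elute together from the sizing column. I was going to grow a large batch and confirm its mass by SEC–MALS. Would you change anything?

Yes, add a virus expressing UPA separately, with SUMO joined directly to residue 1213 so that cellular proteases uncover its native N-terminus. The complex needs an extra, free UPA, and your processed FIIND hardly lets go of its own. Beads and sizing columns look convincing even with weak binary binding, but that pair separates during SEC–MALS, leaving DPP9 dimer near 200 kDa. Experience elsewhere is mixed, so compare small batches with and without SUMO–UPA first. Scale up once a leading peak around 250–265 kDa appears only with the addition.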